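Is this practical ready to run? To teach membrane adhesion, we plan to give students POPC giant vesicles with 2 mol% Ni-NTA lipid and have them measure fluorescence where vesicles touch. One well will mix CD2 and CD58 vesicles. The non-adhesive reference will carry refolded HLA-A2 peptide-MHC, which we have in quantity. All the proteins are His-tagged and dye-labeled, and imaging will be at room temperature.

Best answer: Not quite. Your reference is assumed to do nothing because its usual partner is missing, yet it will face copies of itself at every contact.

Molecules held on a surface are crowded and aligned. This probably allows attractions too feeble to notice in solution to act together, holding two surfaces in contact and trapping more molecules as they wander in.

Here both surfaces carry class I peptide-MHC. If it gathers between them, your students will get bright patches in both wells. They will underrate CD2–CD58 binding, or decide that any coated membrane is sticky.

Refolded, labeled class I complexes can make these vesicles adhere with no receptor present. CD2 or CD58 alone does not, a difference you couldn't guess from their known partners. Use CD58 alone as the reference, and try each protein singly before the class. Incubate 1.25–2.5 pmol with about 1.6 µg lipid in 200 µl for 30 minutes. Subtract background, then divide contact intensity by the sum of the two free-membrane intensities. Mere overlap looks twice as bright but scores 1, as a lipid dye should. If you keep the HLA-A2 well, measure its ratio across three preparations and present it as a test of self-binding.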